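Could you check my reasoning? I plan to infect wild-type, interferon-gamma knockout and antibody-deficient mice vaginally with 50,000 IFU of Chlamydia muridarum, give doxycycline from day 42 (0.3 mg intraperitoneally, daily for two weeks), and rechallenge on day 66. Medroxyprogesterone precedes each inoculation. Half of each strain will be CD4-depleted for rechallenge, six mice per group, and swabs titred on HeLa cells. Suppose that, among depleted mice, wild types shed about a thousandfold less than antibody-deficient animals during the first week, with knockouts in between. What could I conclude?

You could conclude that previously infected mice have strong protection despite CD4 depletion, that it depends on the antibody response, and that interferon-gamma is needed for its full effect.

I did wonder whether leftover doxycycline could pass for immunity. But its half-life in mice is roughly a few hours, so ten days allows dozens of half-lives. All three strains also get the same course, and the antibody-deficient mice shed heavily, which shows that the challenge can grow. Carryover can't explain a thousandfold gap.

With CD4 cells depleted in all three groups, the wild-type advantage points to antibody. The knockouts can still make antibody, and their intermediate shedding suggests that some protection survives without interferon-gamma while some requires it, provided they separate from both other groups across your six mice. That ranking alone doesn't tell you whether interferon-gamma shapes the antibody made or activates the cells that use it, but it does support the two working together to limit early reinfection.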